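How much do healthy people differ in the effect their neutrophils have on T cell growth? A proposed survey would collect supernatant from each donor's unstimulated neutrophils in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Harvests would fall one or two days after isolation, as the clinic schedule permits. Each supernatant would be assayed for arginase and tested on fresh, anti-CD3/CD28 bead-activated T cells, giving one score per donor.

Start with what a score represents. Let R be proliferation in supernatant divided by proliferation in identically handled cell-free medium.

Two effects contribute to R. The supernatant stimulates these T cells, while its arginase progressively removes the arginine they need. In this medium, R exceeds one for harvests taken within minutes or at 24 hours. It drops below one at 48 hours and approaches zero at 72. A flexible schedule can therefore make identical donors look like opposites.

Arginase activity cannot correct for this. It measures how fast the enzyme can work, whereas depletion accumulates over time. Activity is already considerable at 24 hours, when the supernatant still promotes growth.

Stimulation also persists after suppression takes over, since blocking arginase makes 72-hour supernatant stimulatory. One score therefore mixes two properties, and separating them requires fixed times and paired cultures.

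1. Set every donor's neutrophils to 2.5 million/ml. Density matters, as late suppression is complete from 1.25 million/ml but absent at 0.25 million/ml.
2. Divide each preparation, and give half 1 mM nor-NOHA immediately to inhibit arginase throughout conditioning.
3. Harvest both halves at 30 minutes and 24, 48 and 72 hours.
4. Carry cell-free media with and without nor-NOHA through the same handling, because the drug will reach the T cells.
5. Test all supernatants in a run on the same fresh responder cells, with one serum lot, and include a shared reference supernatant across runs.
6. Calculate R for untreated supernatant against plain medium, and for inhibited supernatant against inhibitor-only medium. The first gives the net effect, and the second exposes stimulation.
7. Check that 500 to 1,000 µM arginine, present throughout conditioning, prevents the suppression.

Repeat some donors on another day to estimate variation within a person. Book blood draws around the fixed harvests, and compare donors on both ratios at matching times.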